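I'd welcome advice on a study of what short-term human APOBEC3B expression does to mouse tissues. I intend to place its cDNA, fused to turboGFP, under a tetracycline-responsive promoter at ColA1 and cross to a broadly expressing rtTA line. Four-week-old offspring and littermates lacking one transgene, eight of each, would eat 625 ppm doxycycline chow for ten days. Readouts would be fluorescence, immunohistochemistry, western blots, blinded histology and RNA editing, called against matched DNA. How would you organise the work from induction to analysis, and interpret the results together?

Doxycycline can itself affect tissues, but both groups eat it, so it should not explain a difference between genotypes. Ten days is ample for induction and RNA editing, although expression will vary between organs and will probably be low in brain.

Balance sexes and litters, and record weight, food intake and condition daily. Broad expression of an active deaminase may make mice ill, so stagger the cohort and set humane endpoints, collecting a matched control alongside any animal taken early.

At necropsy, image fluorescence at fixed settings, then divide each organ for fixation, protein, RNA and DNA. Include liver, pancreas, intestine, spleen, kidney and lung, stabilising pancreatic RNA immediately. Westerns establish that the fusion is full length, while immunohistochemistry identifies the expressing cells for comparison with blinded injury scores on adjacent sections.

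Call C-to-U changes in well-covered transcripts, excluding variants in the same animal's DNA. Controls reveal background editing, including that from mouse APOBEC1. Look for induced sites that recur between animals and favour a preceding U, and treat the mouse as the replicate.

Then read the results organ by organ. Expression with excess editing indicates an active enzyme, and editing with normal histology indicates short-term tolerance. Lesions that track expression and are absent from controls support injury caused by the induced protein. Attributing that injury specifically to deamination would be a follow-up using a catalytically inactive fusion.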